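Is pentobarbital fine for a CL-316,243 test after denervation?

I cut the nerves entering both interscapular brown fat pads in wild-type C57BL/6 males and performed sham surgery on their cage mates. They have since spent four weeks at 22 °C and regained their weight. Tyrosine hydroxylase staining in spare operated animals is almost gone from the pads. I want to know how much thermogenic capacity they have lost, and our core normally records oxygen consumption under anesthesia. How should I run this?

You cut only the nerves to the fat pads, so the sympathetic supply to the heart and the rest of the circulation is intact. Your core's usual assay is reasonable.

Anesthesia becomes a concern with body-wide sympathetic loss. Those mice probably cannot offset pentobarbital's depression of the heart and lungs, and they can respond weakly despite having normal brown fat. Local surgery gives no reason to expect that, so you can benefit from a trace free of movement and handling noise. CL acts directly on adipocyte β3 receptors and does not need the nerves you cut.

1. Weigh the mice, and alternate sham and denervated animals across sessions and chambers.
2. Give pentobarbital at your facility's approved dose, confirm anesthetic depth, and monitor breathing throughout.
3. Put each mouse in a chamber at about 33 °C, since anesthetized mice cannot defend their temperature, and record a stable baseline.
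4. Inject CL at 1 mg/kg subcutaneously and record until oxygen consumption plateaus.
5. Subtract baseline from plateau, using the same averaging rule for every mouse.
6. Fit `induced oxygen consumption ~ surgery + body mass`, and report the surgery effect with its confidence interval.
7. Collect and weigh the pads, confirm denervation in each animal, and measure UCP1 and respiratory chain proteins per depot.

Your housing temperature matters most for interpretation. At 22 °C, sham pads receive continuous nerve signals that keep them recruited, while denervated pads have gone four weeks without those signals. Expect a real tissue difference, which a short stay in the warm chamber will not erase. Describe it as a loss of nerve-maintained capacity. Other depots remain innervated and also respond to CL, so the whole-mouse difference may look modest beside the change in the pads themselves.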